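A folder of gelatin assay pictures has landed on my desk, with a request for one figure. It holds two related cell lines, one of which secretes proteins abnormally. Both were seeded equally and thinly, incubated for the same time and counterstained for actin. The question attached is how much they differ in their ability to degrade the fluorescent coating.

My figure needs separate panels. Vesicles can deliver protease well beyond a cell's edge, so the biggest difference might lie in the gaps. Cropping to cells would lose it, and averaging everything would mute it.

Using actin boundaries, I'll plot interior spots per degrading cell, then exterior spots ÷ (image area − cell area).

Wandering cells leave holes behind too, so I'll request movies on matching gelatin and measure speeds. Unless the line with more exterior spots moves faster, I'll consider extra travel unlikely, while treating secretion as still unproven.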